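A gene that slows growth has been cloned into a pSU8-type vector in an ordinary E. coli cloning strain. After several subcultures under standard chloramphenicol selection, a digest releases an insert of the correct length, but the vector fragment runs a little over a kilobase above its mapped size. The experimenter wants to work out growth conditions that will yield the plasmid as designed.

Restart from unaffected DNA, selecting at about 10 µg/ml chloramphenicol throughout, provided this stops untransformed cells.

The dose follows from how the band arises. Burdened cells struggle at 25–40 µg/ml. Occasionally, host IS10 lands just upstream of cat, probably increasing resistance, and those cells outgrow their neighbours. The insert is untouched, so checking it alone reveals nothing, whereas:

Observed backbone = mapped backbone + 1.3 kb.

Less antibiotic should mean less advantage and therefore less enrichment. Dose evidence is thin and protection incomplete, so size the backbone again after growth.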